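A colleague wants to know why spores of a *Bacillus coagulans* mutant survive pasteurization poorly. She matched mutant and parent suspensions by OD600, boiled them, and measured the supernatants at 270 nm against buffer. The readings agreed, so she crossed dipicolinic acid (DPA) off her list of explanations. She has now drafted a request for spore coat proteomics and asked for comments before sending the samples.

The proteomics should wait, because the request depends on an exclusion that these data cannot support. Many compounds absorb at 270 nm, and a mutant can carry a different load of them from its parent. Spores with next to no DPA may give a large reading without ever being boiled. Since DPA loss itself makes spores sensitive to wet heat, it remains a leading candidate.

The essential repair is a separate unboiled control for each preparation. She should make about three preparations of each strain and check counts against OD600, which can shift with refractility. Each preparation supplies two tubes containing about 2 × 10^7 spores in 1 ml. One is boiled and one is kept at 37°C, both for an hour. After centrifugation, she should tabulate both supernatant readings and the boiled-minus-unboiled difference. A mutant that starts high and gains little has either interfering material or DPA that has already escaped.

Terbium fluorescence then identifies what is there. She should put 10 µl of each supernatant in 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, and read after 15 minutes, exciting at 270 nm and detecting at 545 nm. Standards need the same buffer, since phosphate can weaken the response. Using concentrations in the linear range, she can multiply the boiled-minus-unboiled difference by extract volume and divide by spore count to get DPA per spore. That figure overrides absorbance if a DPA spike is recovered. Appreciable unboiled signal would suggest leaky or prematurely germinating spores.

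Lower density and a shallower OD600 fall on germination would support a deficiency. If DPA is lacking, the next experiment is sporulation with 100 µg/ml DPA. Recovery would favor a synthesis fault, and no recovery would suggest, without establishing, an uptake fault.

Her conclusion may yet hold. The misleading background is known from *Clostridium difficile* and may not occur here. If terbium shows normal content, the coat becomes a reasonable place to look.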